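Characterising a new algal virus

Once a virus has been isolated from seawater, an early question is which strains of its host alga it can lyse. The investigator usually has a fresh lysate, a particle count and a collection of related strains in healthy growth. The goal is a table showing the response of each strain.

Most people would first inoculate liquid cultures and watch for collapse. This can understate host range, because some strains lyse only in soft agarose. More rarely, the opposite holds. Therefore, challenge every strain in both formats using common starters, lysate, light and temperature. In liquid, combine about 10^6 cells and 10^7 particles per ml, and follow fluorescence relative to controls for about fifteen days. On 0.15% agarose lawns, inspect duplicate 3 µl spots after seven days. Recheck discrepancies by dilution, and tabulate the two outcomes separately.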